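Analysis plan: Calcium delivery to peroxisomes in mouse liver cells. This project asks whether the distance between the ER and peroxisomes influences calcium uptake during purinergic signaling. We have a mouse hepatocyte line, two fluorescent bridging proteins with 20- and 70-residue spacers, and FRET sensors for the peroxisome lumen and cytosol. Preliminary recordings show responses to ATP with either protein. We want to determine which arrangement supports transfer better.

The primary comparison will be how the proteins perform with and without ACBD5, because native attachment can mask a difference in their ability to support uptake. Equal expression will not count as adequate matching, since a spacer can alter both delivery to peroxisomes and their location.

1. We will cross control and Acbd5 siRNA with each protein and a non-bridging control, giving six groups. Cells will receive siRNA 72 hours, and plasmids 24 hours, before imaging.

2. We will verify knockdown by immunoblot and assess detachment as increased peroxisome speed at 50 ms frame intervals. Tracking will precede stimulation, which can slow movement.

3. For every cell, we will record the fraction of tether fluorescence on peroxisomes and their distance from the nucleus. Matching will use the shared range of peroxisomal tether signal. If there is no overlap, we will declare spacing inseparable from targeting.

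4. We will evoke ER release with ATP in calcium-free buffer, at a dose fixed in a pilot. After recovery, we will add 1 mM calcium to assess uptake following plasma membrane entry. Knockdown is expected to weaken mainly the first response.

5. We will report baseline ratio, peak, and peak minus preceding baseline, then repeat with the cytosolic sensor. A tether that lowers the baseline can enlarge the rise without raising the peak.

6. We will fit response ~ construct × siRNA + experiment to means from independent transfections and test the interaction directly. We will then check whether differences survive at comparable targeting and position.

7. We will credit gap width only if electron microscopy shows distinct gaps while targeting, position, contact extent and cytosolic responses are comparable. Any other difference will be reported as a construct effect.

This approach rests on limited HeLa work that establishes no optimal gap, and its matching steps are untested. Our pilot will check ACBD5 dependence in hepatocytes and supply effect sizes for choosing replicate numbers.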